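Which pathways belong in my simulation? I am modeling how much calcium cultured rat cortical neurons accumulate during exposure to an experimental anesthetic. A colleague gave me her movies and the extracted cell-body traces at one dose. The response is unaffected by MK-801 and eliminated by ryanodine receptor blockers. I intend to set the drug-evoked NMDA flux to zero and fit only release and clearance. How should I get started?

A model fitted that way could omit a major route of calcium loading. Cell-body traces can be governed by stores even during substantial NMDA receptor entry, which probably occurs in neurites.

Before fixing that flux, extract baseline-normalized traces separately for neurites, somata and all cellular pixels. Request several doses with each blocker, both and neither. Also request ten-minute ⁴⁵Ca uptake with vehicle and blocker-only controls, since imaging alone cannot establish zero influx. Keep the NMDA term if MK-801 reduces evoked uptake, treating its location as provisional. Never combine fluorescence and counts into source percentages.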